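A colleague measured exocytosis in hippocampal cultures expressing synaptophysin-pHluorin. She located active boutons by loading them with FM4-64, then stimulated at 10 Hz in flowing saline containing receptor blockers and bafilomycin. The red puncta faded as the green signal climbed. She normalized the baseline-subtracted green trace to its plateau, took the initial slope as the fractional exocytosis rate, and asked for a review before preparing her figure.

Her analysis is appropriate. Had the rate come from red fading, dye retained through membrane retrieval could have lowered it. She would then have needed a flowing scavenger and, given mixed reports on clearance, her own FM2-10 comparison.

Here FM4-64 merely locates boutons. The rate comes from pHluorin, which brightens when fusion exposes it to neutral saline, while bafilomycin prevents reacidification after retrieval. Lingering dye does not slow that response. She can go ahead and report the slope as the fraction of the recycling pool released per second.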